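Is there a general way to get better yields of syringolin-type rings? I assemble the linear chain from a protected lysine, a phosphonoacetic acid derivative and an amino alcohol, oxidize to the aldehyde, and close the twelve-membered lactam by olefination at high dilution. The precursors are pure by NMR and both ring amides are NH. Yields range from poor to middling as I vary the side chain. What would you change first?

I would add a temporary 2,4-dimethoxybenzyl group to lysine's ε-nitrogen. Install it at the outset, by reductive amination of Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN, and phosphonoacetylate that same nitrogen afterward. Continue your route, then deprotect with TFA/thioanisole (9:1, 50 °C, four hours). Closure yields of around four-fifths are a reasonable expectation.

Position decides the outcome. The central amide looks like the natural hinge, but the same group there can abolish cyclization, probably by shielding the neighboring aldehyde. That warning has a narrow experimental basis, so try both placements in miniature if your substrate is unusual.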